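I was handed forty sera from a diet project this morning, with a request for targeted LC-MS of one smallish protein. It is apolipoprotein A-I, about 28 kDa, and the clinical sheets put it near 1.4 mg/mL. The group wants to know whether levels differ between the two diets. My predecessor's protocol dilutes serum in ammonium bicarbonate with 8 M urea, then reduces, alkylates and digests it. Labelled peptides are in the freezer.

Does anything here need changing? The size makes me pause. For a scarce protein this small, I would first precipitate albumin with 60% acetonitrile, using only water as the diluent. Buffered urea would then be a mistake, since salt sends small targets into the pellet and urea may keep albumin dissolved.

But at 1.4 mg/mL, my target is among the most abundant proteins in serum. Its peptides will be easy to see in a whole-serum digest. I have no reason to precipitate anything, so there is no pellet to lose it in. The inherited protocol is right.

I will denature in the buffered urea, reduce with DTT and alkylate with iodoacetamide, avoiding high temperatures to limit carbamylation. Next I will dilute the urea below 1 M, add the labelled peptides and digest with trypsin overnight. After acidifying and desalting, I will run the samples in random order with calibrators and a pooled serum control to track digestion. Then I can compare concentrations between diets.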